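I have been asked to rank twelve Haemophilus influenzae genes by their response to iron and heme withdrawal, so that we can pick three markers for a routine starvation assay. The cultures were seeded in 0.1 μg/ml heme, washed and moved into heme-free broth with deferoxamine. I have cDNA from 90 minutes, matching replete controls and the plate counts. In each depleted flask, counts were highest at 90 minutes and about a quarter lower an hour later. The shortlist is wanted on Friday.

My ranking can only be as good as that RNA. It is tempting to trust it because it was collected before any cells were lost. But heme reserves probably run short before plating shows it, and RNA can already be too erratic for Q-PCR when counts peak. A small, repeated fall afterwards therefore puts my 90-minute samples in doubt. I could end up choosing markers on flask-to-flask noise.

I will look at total RNA and target yields from each flask today, since the counts cannot tell me how large any scatter is. The real repair belongs in the seed culture. I will grow two-hour seeds at several heme levels, including 0.1 and 2 μg/ml, repeat the depletion, and plate every half hour to 150 minutes. I expect to need about 2 μg/ml, but will take the lowest level that sustains counts, gives reproducible RNA and still lets hitA, tbp1 and hxuC respond clearly.

Then I can rank the twelve by 2^(−ΔΔCt), normalizing to gyrA and comparing depleted with replete cultures. The shortlist will have to wait for that repeat.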